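Samples of different origin or preparation seldom share an optimum, so one protocol can underrate some of them.

Certain eggplant varieties produce no embryos from cultured anthers on the usual medium, but do so on a leaner recipe with other hormones. Nobody knows which change helps, but the usual medium alone would condemn them.

In mapping open DNA, chemically fixed nuclei give better promoter signal with a hotter tagging reaction, while unfixed nuclei give worse, perhaps for lack of protective crosslinks. Neither temperature serves both best.

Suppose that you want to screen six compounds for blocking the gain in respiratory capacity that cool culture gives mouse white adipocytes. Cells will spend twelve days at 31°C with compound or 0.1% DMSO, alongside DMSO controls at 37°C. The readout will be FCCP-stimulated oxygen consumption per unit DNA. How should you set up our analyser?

Your reference groups are prepared differently, so the instrument's settings may decide how far apart they look. Culture history replaces variety or fixation, and assay temperature replaces medium or reaction heat. A warm run could leave you no gain to block, making effective compounds seem useless.

For reasons still unclear, the adapted cells' higher maximum is evident at 31°C but can disappear at 37°C. Their basal rise persists at both, so it cannot validate your readout. First run both DMSO groups at both temperatures, with 90 minutes' CO2-free equilibration and titrated FCCP. Once their maxima separate at 31°C, screen there, with both controls on every plate.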